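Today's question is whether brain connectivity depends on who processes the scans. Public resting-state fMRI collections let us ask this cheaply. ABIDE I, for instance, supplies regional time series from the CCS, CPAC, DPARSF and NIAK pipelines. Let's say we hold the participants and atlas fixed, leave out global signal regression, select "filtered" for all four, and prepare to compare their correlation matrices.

We would be changing two things at once. Three of those pipelines deliver band-passed series, but NIAK's are its unfiltered series under another name. You can see this in two moves. Subtract unfiltered from filtered, and NIAK leaves only zeros. Then plot the spectra, because identical files might both be filtered: NIAK lacks the cliff above 0.1 Hz. Don't expect matching to make the pipelines agree. In ABIDE I, NIAK's connectivity is still much weaker, and why is an open question. To remove the confound, we compare all four unfiltered.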